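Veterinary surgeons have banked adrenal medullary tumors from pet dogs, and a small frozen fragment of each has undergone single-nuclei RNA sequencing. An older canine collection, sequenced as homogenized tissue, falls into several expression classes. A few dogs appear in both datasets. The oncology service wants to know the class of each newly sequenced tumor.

Pooled counts follow P = (1 − f)T + fN, where T is tumor expression, N is normal expression and f is the normal share of counts. Sampling and nuclear recovery alter f, so it need not match the homogenate's share. The resulting shift, f(N − T), can carry a cortex-rich fragment away from its class.

Therefore, bring f near zero. Select neoplastic nuclei by markers and inferred copy number, sum their raw counts, align to the reference, and classify. Findings differ among labs, so test this against pooling in the dogs measured both ways.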